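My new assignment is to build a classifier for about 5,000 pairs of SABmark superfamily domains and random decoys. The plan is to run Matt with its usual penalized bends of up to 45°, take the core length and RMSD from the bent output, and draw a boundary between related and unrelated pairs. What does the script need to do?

That RMSD is measured after the fragments move. Bending pulls decoy values far down too, even with Matt's restrictions, so it separates these classes worse than rigid RMSD does.

I'll keep the N matched pairs, throw away the fragment transformations, and run one Kabsch superposition on all the matched Cα atoms in their original coordinates. That fit supplies the RMSD for my score, RMSD − mN, where low means likely related. I'll pick m and the boundary to reject the most random decoys with at least 90% of homologs retained.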